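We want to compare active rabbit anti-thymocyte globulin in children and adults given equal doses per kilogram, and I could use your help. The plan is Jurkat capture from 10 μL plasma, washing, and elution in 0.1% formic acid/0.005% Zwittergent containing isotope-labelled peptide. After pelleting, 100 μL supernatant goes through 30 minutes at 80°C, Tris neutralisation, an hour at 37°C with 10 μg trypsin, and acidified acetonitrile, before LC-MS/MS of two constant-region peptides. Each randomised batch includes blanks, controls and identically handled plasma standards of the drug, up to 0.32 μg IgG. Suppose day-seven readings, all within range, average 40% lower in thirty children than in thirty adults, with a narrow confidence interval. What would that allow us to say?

Picture one ATG molecule on its way through. It has spent a week in the patient, where it could have bound a lymphocyte or been cleared. If it is still in plasma and recognises a Jurkat antigen, it holds on while other IgG is washed away. That is the only stage at which it must be functional. Acid then releases it and heat unfolds it, but its activity has already been recorded by its capture.

Next it is neutralised and meets trypsin for just an hour, with its disulfides intact, so it may not be fully digested. However, it has been heated in acid, and 10 μg of trypsin is about thirty times the IgG in your highest standard, although eluted cell proteins also compete. The labelled peptide cannot correct for incomplete cleavage, but your identically handled antibody standards do. To create the result, digestion would have to yield 40% less specifically in children's samples. After washing, both groups' antibodies sit in nearly the same Jurkat eluate, in randomised batches, so that is very unlikely. Agreement between the two peptides would add reassurance.

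The molecule could also face competition for cell binding sites, but the standards experience that too, and your readings lie within their range. Saturation would tend to compress a difference in any case.

You could therefore say that, at equal doses per kilogram, these children had about 40% lower day-seven plasma concentrations of active, Jurkat-binding ATG than the adults. That fits faster clearance per kilogram, a larger distribution volume per kilogram or greater consumption by target cells. One time point cannot distinguish these, and it does not establish 40% lower total exposure or a need for higher doses, which would require serial sampling and outcome data.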